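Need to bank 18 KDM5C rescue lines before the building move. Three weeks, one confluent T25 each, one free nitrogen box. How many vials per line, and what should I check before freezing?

Freeze four vials per line, at 1 to 2 million cells each. That takes 72 slots in an 81-place box, leaving nine for parental and knockout controls. If it's a 100-place box, make five each. Three weeks is enough to expand, freeze and test a thaw.

1. Today, save spent medium from each T25 for mycoplasma PCR, then split each into a T75. Medium that has been on cells for two or three days is ideal. Quarantine any positives.

2. During week one, expand to two T75s per line under the usual selection, which is ample for most adherent lines. Handle one line at a time, since swapped rescues look identical.

3. Take two pellets per line. Blot one for KDM5C beside parental and knockout cells, as large transgenes can become silenced. Use the other to sequence the variant with cDNA-specific primers, and STR profile the parent if that hasn't been done recently. Don't delay freezing for these results.

4. Around days 7 to 10, harvest at 70 to 80% confluence, with viability above 90% and no visible contamination. Freeze in 1 mL of complete medium with 10% DMSO, or your usual freezing medium, working in batches of four to six lines to limit DMSO exposure. Use cryogenic labels showing line, passage and date.

5. Cool overnight at −80°C in controlled-rate containers, then transfer to nitrogen. Borrow containers now, since many hold only 12 or 18 vials.

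6. Freeze one extra small vial per line and thaw it around day 14, after a day or two in nitrogen, rotating these through spare slots. Keep the cultures going until the thaws attach and grow, leaving week three for refreezing.

If a line grows slowly, bank two good vials rather than four sparse ones. If possible, put one vial of each in another lab's tank that isn't moving, with a copy of the box map, so a mishap in transit can't cost you the whole set.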